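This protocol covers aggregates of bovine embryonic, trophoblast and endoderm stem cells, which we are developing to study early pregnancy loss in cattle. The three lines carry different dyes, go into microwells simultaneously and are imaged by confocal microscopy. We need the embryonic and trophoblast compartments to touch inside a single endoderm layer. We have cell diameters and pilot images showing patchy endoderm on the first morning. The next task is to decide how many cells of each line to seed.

Do not add endoderm just to fill the patches. If it binds embryonic cells more strongly than trophoblast does, extra cells can cover the surface that trophoblast needs. Number alone then changes the arrangement. With mouse lines, about five endoderm cells leave room for trophoblast, while about ten can shut it out.

1. Rank the adhesions, because cattle may differ from mice. Make doublets of each unlike pair and compare contact angles after an hour. Larger angles suggest stronger adhesion. Measure many doublets, since individual pairs vary.
2. Compare the embryonic–trophoblast contact with the embryonic–endoderm contact. If the one you need is weaker, keep endoderm too scarce to cover the embryonic cluster during sorting. If it is stronger, this reason for limiting endoderm may not apply.
3. Borrow the mouse starting point of five or six embryonic, twelve to sixteen trophoblast and four or five endoderm cells per microwell. Vary only endoderm, from about three to twelve, so that differences can be attributed to it. Score many wells, because random loading mixes outcomes at every dose.
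4. Stain all three lineages on days 1 and 3. An early partial cap on the embryonic cluster can spread over both compartments later. A complete early shell warns of excess. Mouse cells largely stop sorting within a day, so do not count on longer culture for repair.
5. Score direct embryonic–trophoblast contact and whether endoderm surrounds both compartments, because a continuous layer can enclose just one. Record split compartments separately, as these may reflect variable cadherin expression.
6. Choose a dose that keeps the contact and completes the coat by day 3. Retest after changing embryonic cell number, cell size or order of addition, since each may shift the limit.

The mouse evidence gives no precise threshold, and results are mixed between labs. Verify the effect in your bovine series before fixing the recipe.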